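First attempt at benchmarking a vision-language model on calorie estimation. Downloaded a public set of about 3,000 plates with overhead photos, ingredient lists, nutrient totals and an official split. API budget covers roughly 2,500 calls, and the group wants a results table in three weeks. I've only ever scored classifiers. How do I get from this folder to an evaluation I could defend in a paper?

Treat it as a regression problem, use the official test split, and freeze your protocol before seeing any test results. If this is Nutrition5k, the overhead test set is about 500 plates, which lets you spend 200 calls on development, 1,500 on three conditions and 200 on repeatability, leaving 600 spare.

In week one, check the labels in every split for missing or impossible values, such as a serving weighing several kilograms. Even official labels can contain these, and a handful can inflate your errors, especially RMSE. Check that ingredient weights are plausible and sum to the totals, since a normal plate mass can hide a bad weight that inflates the calories. View photos of flagged plates, correct only clear mistakes such as decimal slips, and recompute their totals. Log every change, write down exclusion rules for irreparable records, and look for near-duplicate plates across splits. Develop your prompt on about 50 training plates, requesting JSON with calories, mass and macronutrients in one call. Fix the model version and image size, set temperature to zero if available, and save every raw response. Allow one retry for unusable answers, then substitute the training median and report the failure rate.

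In week two, run every test plate with the image alone, the image plus ingredient names, and the names alone, which shows what the photo contributes. Strip out ingredient weights, since they leak the answer. If comparing models matters more, swap the last condition for a second model. Rerun 100 plates twice to measure repeatability. If your test split exceeds about 600 plates, use one fixed random subset throughout.

In week three, build the table with mean absolute error in kcal as the headline. Add that error as a percentage of mean true calories, RMSE, and mean signed error for bias. If you changed or excluded test labels, say how many and score the same predictions against both versions: original for comparability, corrected for accuracy. Avoid leading with per-plate percentage error, which explodes on tiny dishes. Include a baseline that always predicts the training median, plus published results on the same split. Get 95% intervals from 2,000 bootstrap resamples, using paired differences to compare conditions and resampling related plates together.

Finally, plot predicted against true calories and inspect the 20 worst misses, looking for underestimated large portions and hidden oil. A large miss alone never justifies removal. State in the paper that the model may have seen this public dataset. Before spending any calls, test your scoring script on dummy predictions.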